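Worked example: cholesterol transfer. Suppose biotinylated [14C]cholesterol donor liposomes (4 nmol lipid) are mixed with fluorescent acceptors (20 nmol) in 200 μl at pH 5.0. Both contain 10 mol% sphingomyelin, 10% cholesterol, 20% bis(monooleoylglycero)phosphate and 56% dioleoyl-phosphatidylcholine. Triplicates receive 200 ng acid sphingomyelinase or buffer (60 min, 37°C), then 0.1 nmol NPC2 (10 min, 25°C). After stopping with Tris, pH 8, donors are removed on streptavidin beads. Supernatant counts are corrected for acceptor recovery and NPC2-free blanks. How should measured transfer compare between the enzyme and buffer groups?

Let's start with what the enzyme changes. Sphingomyelin holds cholesterol in the bilayer, whereas its product, ceramide, tends to displace it. At pH 5 with this much anionic lipid, we expect substantial hydrolysis, making cholesterol easier for NPC2 to extract. Acceptors are digested too, but that does not cancel the effect: we are measuring how quickly label exchanges.

Could ceramide also fuse the vesicles and mimic transfer? A fused particle carries biotin, so the beads should remove it, and the fluorescence correction accounts for lost acceptors. To fake an increase, we would need enough fused material to escape capture to rival the NPC2 signal, which is unlikely. Any escape or extra spontaneous transfer during preincubation subtracts out, provided each group has its own NPC2-free blank. Fusion requiring both proteins would not cancel, but its products should still be captured.

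We also have a ceiling. With fivefold excess acceptor, about 83% of the label moves at equilibrium. The difference would vanish only if the buffer group approached that within ten minutes, which the raw counts would reveal.

We therefore expect higher corrected transfer with sphingomyelinase, reflecting faster NPC2-mediated exchange, although these figures do not fix the size of the increase.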